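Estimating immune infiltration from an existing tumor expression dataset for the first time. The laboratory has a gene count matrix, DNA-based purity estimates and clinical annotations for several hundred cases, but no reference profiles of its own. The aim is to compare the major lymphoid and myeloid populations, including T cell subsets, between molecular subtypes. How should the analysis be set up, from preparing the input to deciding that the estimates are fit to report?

I'd use CIBERSORTx with its published LM22 signature, which covers the main lymphoid and myeloid populations, and cross-check with a second method. You don't need your own reference.

1. Convert counts to TPM using gene lengths from the matching annotation. Keep values linear, map to gene symbols, resolve duplicates and check that nearly all signature genes are present, since LM22 uses some older names.

2. Remove poor libraries and tabulate subtype against batch and biopsy site. Handle lymph node samples separately, because resident lymphocytes look like infiltration.

3. Run with B-mode batch correction, quantile normalization off, at least 100 permutations and absolute mode. Relative fractions describe only the makeup of the infiltrate, so hot and cold tumors can look identical.

4. Sum the 22 types into broader groups, such as CD8, conventional CD4, Treg, B/plasma, NK, monocyte/macrophage, dendritic and granulocyte. Resting and activated states separate poorly.

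5. Cross-check with MCP-counter, which suits comparisons of one population across samples. EPIC or quanTIseq is better if you need fractions of all cells. The R package immunedeconv runs all three.

6. Check that total immune signal falls as DNA purity rises, expecting a moderate correlation because stroma also contributes. CD8 estimates should track CD8A and CD8B, although that isn't independent validation. If sections exist, stain 20 to 30 cases spanning subtypes and scores for CD3, CD8, FOXP3 and CD68. Otherwise, use pathologist lymphocyte scores or a public replication cohort.

7. Model each population against subtype, adjusting for batch, site and stage, and control the false discovery rate. Report results with and without purity adjustment, since it can remove real immune differences. Repeat without samples whose deconvolution p value exceeds 0.05, remembering that these are often the cold tumors.

A population is fit to report when it is detected in a reasonable share of samples, its subtype difference agrees across methods and it survives these checks. If a subset fails, as Tregs often do, report its parent lineage.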